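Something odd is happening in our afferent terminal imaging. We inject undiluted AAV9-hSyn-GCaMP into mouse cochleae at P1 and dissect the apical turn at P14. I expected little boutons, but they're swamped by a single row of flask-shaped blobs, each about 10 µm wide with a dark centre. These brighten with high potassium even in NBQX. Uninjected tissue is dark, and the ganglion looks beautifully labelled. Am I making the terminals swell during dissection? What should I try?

Those are almost certainly inner hair cells expressing GCaMP. The shape and single row fit, the dark centre is the nucleus, and potassium depolarises them directly despite NBQX. hSyn can leak in hair cells at high neonatal doses.

1. Confirm by staining one turn for GFP and myosin VIIa. Swollen terminals would be myosin-negative and lack nuclei.
2. Compare 1:3, 1:10 and 1:30 virus dilutions, choosing whichever best spares hair cells while keeping the ganglion bright.
3. Meanwhile, take thin optical sections beneath the hair cell bases. Synaptically driven bouton responses should fall in NBQX, although high potassium also depolarises terminals directly.

If dilution fails, use Cre-dependent GCaMP with a neuronal driver such as Bhlhe22-Cre. Avoid parvalbumin-Cre, which also labels hair cells.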